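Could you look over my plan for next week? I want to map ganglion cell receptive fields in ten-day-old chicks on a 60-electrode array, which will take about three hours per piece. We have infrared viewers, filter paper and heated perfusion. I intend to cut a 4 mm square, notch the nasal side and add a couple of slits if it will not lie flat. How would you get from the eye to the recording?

Change the shape first. In chick retina, corners tend to trigger spreading depression, a wave of depolarisation that can suppress responses across the whole piece, even in raised magnesium. Notches and slits add further injuries. You want a rounded piece of retina that has never folded, with its orientation recorded in a sketch.

1. Work under infrared light in oxygenated, high-magnesium Ringer. Open the eye with minimal cuts, halve it dorsoventrally and remove the vitreous.
2. Take a full-thickness slab about 4 mm square from the central dorsal region. Avoid the pecten, optic disc and area centralis, where axon bundles and a thick inner limiting membrane hinder recording.
3. Put it ganglion cells down on filter paper, and briefly rest the paper on absorbent tissue to flatten it. Note anywhere it folds.
4. Peel away the sclera, choroid and pigment epithelium, then resubmerge the paper and free the retina.
5. Cut a piece 2–3 mm across from an area that stayed flat throughout. Go smaller rather than include a fold.
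6. Round off every corner before moving it.
7. Transfer it on a spoon, steadying the margin with forceps. In the chamber, trim off the gripped tissue along a smooth curve.
8. Brush it into position, ganglion cells down. Wick off the fluid, and add Ringer directly on top the moment the tissue meets air.
9. Allow about 30 minutes for attachment, and perfuse with normal-magnesium Ringer at 37 °C.

Before mapping, confirm that repeated flashes evoke steady responses across the array. A good piece should last several hours. If you see a milky front advancing, inspect its starting point for a corner, fold or grip mark, and correct that next time. Rounding comes from practical experience, and its benefit apart from magnesium and gentle handling has not been measured, so keep making these checks.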